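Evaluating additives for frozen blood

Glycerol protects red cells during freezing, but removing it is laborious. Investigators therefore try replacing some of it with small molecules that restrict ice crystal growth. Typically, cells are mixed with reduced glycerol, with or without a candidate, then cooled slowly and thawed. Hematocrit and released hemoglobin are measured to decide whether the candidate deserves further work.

The minutes before cooling can determine whether an additive protects or injures. In 15% glycerol, 110 mM β-PMP-Glc helps after 5–10 minutes at room temperature. Kept on ice or frozen at once, it lowers integrity roughly 10–20 percentage points below glycerol alone.

Begin, therefore, with ten minutes at room temperature. Then test 0, 5, 10 and 30 minutes, warm and cold, using staggered starts and identically handled controls. Vary concentration in both directions, because even halving a useful dose can make it harmful.

Seed ice at −5°C, wait five minutes, and descend at 1°C/min to −40 or −50°C before storage at −80°C. Cutting this ramp short favors the control. After thawing at 37°C, calculate percent integrity as 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin], and check methemoglobin. Neither ice assays nor unfrozen toxicity tests can replace these measurements.

The mechanism is unknown, and the timing rests on narrow evidence. Each new compound, cell type, volume or cooling rate needs its own time course.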